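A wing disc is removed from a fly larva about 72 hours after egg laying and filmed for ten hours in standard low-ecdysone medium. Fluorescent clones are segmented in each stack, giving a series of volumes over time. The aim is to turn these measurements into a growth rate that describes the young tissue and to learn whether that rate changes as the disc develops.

Most people would first take the initial and final volumes and calculate ln(V₂/V₁)/(t₂ − t₁). Since dV/dt = g(t)V, this gives the mean of g over the movie.

However, the measured rate depends on both tissue and surroundings. Write it schematically as g(t) = r(t)s(t), where r is the rate in the animal and s describes how well culture supports it. If s drops from one to zero halfway through, a constant r is underestimated by half. Hourly rates expose the drop but cannot say which factor fell. Separating them requires changing the culture.

What should change follows from what dissection removes. Larvae supply deaminases that clear extracellular adenosine, an inhibitor of fly cell proliferation, and a medium developed for older discs may not meet this need. Therefore, add adenosine deaminase at about 8.3 ng/ml from the outset, keeping vehicle-treated siblings and unimaged controls. If late growth and mitoses persist with the enzyme, s was limiting.

Run that comparison yourself, because the evidence is qualitative and the optimal dose unknown. Insulin, oxygen and compression come next if it fails. Methoprene reportedly adds nothing.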